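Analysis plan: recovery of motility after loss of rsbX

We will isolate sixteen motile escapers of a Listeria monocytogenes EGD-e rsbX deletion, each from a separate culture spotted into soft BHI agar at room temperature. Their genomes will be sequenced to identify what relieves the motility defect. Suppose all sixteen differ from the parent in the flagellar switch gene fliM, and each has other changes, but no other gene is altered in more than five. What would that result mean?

It would not establish fliM as the suppressor. In this strain in soft agar, isolates from wild-type colony edges also acquire fliM mutations, which probably reflect adaptation to the assay. Escapers additionally carry lesions scattered across the SigB stress pathway. These are probably the suppressors, reducing the excess SigB activity caused by losing rsbX, yet a count per gene puts them below fliM. We will therefore proceed as follows.

1. We will take several independent wild-type colonies through the same selection, matching medium, temperature, duration and edge picking. This is the essential control, because unselected wild type cannot show what the plates favor.

2. We will sequence fliM in these controls first, then sequence their genomes alongside the escapers and both parents.

3. We will compare backgrounds by gene, without requiring identical substitutions. New fliM mutations in the controls will show that recurrence does not need the deletion under our conditions. Finding none would favor a mutant-specific role, though only weakly with few controls.

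4. We will assign all escaper changes, including large deletions, to pathways and count the escapers affected in each. We will look especially for convergence expected to lower SigB activity. Genes also hit in wild type will rank lower but remain in the analysis, since a true suppressor can benefit normal cells.

5. In the unselected deletion strain, we will build a SigB-pathway candidate alone, a fliM allele alone, and both together. We will also place the fliM allele in wild type. These strains will test whether fliM changes simply improve spreading or act with the pathway lesions to permit escape.

6. We will score motility within the first day, beside both parents. Spotted from an overnight culture, the deletion stays nonmotile for only about that long, so later spreading could come from new mutants.

We will report an allele as sufficient for escape if it restores early motility alone, including if it is the fliM allele. If only the pair does so, we will credit the pair.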